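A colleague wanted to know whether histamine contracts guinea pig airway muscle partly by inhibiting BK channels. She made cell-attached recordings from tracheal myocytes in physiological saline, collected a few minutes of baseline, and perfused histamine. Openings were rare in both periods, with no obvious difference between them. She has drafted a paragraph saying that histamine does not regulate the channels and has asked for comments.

These recordings cannot support that conclusion. Histamine raises cytosolic calcium, which activates BK channels and could cancel a simultaneous inhibitory signal. Her nearly silent baseline also leaves little room to see a decrease.

She should raise calcium first and keep it high, so that there is activity to inhibit and histamine cannot add a further rise. Chelating calcium or emptying the stores is a poor substitute, because the inhibitory pathway may itself need calcium, as cytosolic phospholipase A2 does. I recommend these steps.

1. Prepare a bath containing (mM) 140 NaCl, 5.4 KCl, 1.8 CaCl2, 1 MgCl2, 5 HEPES and 10 glucose. Fill pipettes with 145 KCl, 1.8 CaCl2, 1.1 MgCl2 and 5 HEPES. Adjust both to pH 7.4.
2. Seal at room temperature and record baseline with the pipette at 0 mV.
3. Apply 1 µM ionomycin and record a steady plateau.
4. Add histamine while continuing ionomycin. Try three to five minutes per period, extending until successive segments agree.
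5. Calculate NPo = Σ(j × t_j)/T, where t_j is the time with j channels open and T is total time. Fractional inhibition is 1 − NPo(histamine plus ionomycin)/NPo(ionomycin).
6. Image calcium to verify that histamine adds no rise. Watch unitary amplitude for voltage shifts, since membrane potential is unclamped.
7. Run histamine-only cells for comparison and ionomycin-plus-vehicle cells to measure rundown.
8. In separate cells, apply an H1 antagonist before histamine, comparing each response with its own antagonist-plus-ionomycin plateau. Likewise, test phospholipase A2 with 20 µM AACOCF3 and 20-HETE synthesis with 10 µM 17-ODYA.

Support for this approach is limited and comes from another agonist and tissue, so her controls matter. A decrease beyond rundown that the antagonist prevents would demonstrate inhibition at high calcium. Under normal conditions, histamine might simply keep BK activity from increasing.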